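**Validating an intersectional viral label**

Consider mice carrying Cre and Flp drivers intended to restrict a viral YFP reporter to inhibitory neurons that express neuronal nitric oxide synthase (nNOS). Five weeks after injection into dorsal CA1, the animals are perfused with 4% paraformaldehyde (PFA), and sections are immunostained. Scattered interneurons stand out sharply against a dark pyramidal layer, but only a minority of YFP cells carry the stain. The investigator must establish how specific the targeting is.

The dark pyramidal layer is the clue. CA1 pyramidal neurons contain nNOS that appears after gentle fixation, so their blankness suggests that weakly expressing interneurons are also being overlooked. Standard 4% PFA probably masks the epitope and can roughly halve the apparent overlap, making a faithful vector seem leaky.

Reduce both concentration and exposure, since a shorter post-fix alone may fail. Omit the 4% perfusion and fix briefly with 1% PFA in 0.1 M phosphate buffer, pH 7.4. No duration is established, so try immersing blocks for one, two and four hours at 4°C, retaining the shortest that preserves anatomy and YFP throughout. Wash immediately, embed in agarose and cut 50 µm sections. Because the supporting evidence is sparse, stain conventionally fixed tissue alongside.

Express overlap per mouse as 100 × double-labeled somata / all YFP somata, stating the fixation. Use thin confocal planes to exclude adjacent pyramidal dendrites. Neurons stained only in their processes escape this count, making it an underestimate. Finally, test for leak directly in injected mice lacking Cre or Flp.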